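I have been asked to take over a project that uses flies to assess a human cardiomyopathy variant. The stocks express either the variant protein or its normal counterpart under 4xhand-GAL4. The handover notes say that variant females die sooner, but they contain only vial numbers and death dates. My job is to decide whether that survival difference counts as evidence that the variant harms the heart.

Before trusting those dates, I need to see the animals. Since hand is also switched on in wing hearts, this protein could be disturbing the wings. Stim and Orai RNAi do so with this driver, making the lifespan penalty look two to three times larger, possibly because the flies get stuck. I do not know whether that carries over to a human transgene or to females, so I will score newly eclosed flies for blisters and tears.

If their wings are fine, surgery is probably unnecessary. Otherwise, I will remove both wings that same day from variant and comparison flies alike, matching their time on the CO₂ pad. Picking out undamaged flies would be easier, but it could favor low expression.

I will want at least three independent batches of about 30 per line, plus intact sisters. My answer will be the clipped normal-protein median minus the clipped variant median. Any additional gap among the sisters estimates the wings' share. Because other tissues could still contribute, I will also try tinC-GAL4, which avoids the wing problem, and measure heart contraction.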